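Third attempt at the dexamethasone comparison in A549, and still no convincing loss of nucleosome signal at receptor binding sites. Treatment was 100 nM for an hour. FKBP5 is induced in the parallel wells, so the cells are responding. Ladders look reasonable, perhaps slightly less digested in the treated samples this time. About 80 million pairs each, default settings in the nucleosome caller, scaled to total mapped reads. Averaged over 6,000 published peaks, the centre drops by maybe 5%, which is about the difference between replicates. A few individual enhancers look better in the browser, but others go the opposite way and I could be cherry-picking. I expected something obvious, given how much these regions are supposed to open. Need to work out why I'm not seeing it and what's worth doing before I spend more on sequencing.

My best bet is that I'm averaging away a small, local effect. Most glucocorticoid receptor sites are already accessible before hormone, and a large gain in accessibility can involve little nucleosome loss. FKBP5 shows that the treatment works, but 5% is within my noise. I won't buy more reads yet.

First I'll fix the site list. Using public A549 dexamethasone data, including ENCODE's, I'll split the peaks into already open and newly opening sites, keep strong ones with a response element, and centre on the motif. Choosing them independently removes the cherry-picking. At 80 million pairs I have only about fourfold coverage, so single enhancers are mostly noise, but a few hundred sites should average well.

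Next is digestion. Lighter digests preserve fragile nucleosomes and favour open chromatin, so the treated samples could be gaining signal that hides a loss. I'll compare insert sizes, along with profiles at CTCF sites and unresponsive promoters. If those shift too, the difference is probably technical, and scaling to total reads won't fix it.

I'll also bypass the caller, plotting midpoints of 140 to 180 bp fragments normalised to flanks 1 to 2 kb away, with fragments under 120 bp plotted separately. Each replicate gets its own comparison. A consistent dip confined to newly opening sites would mean that averaging was the problem, and only then might more depth help.

If that's inconclusive, I'll digest vehicle and treated nuclei side by side, with equal counts and four MNase doses in threefold steps. Then I'll run qPCR at four to six preselected enhancers and two unresponsive controls. Loss at every dose supports eviction, while loss only at higher doses suggests destabilisation. If I've been using ordinary serum, I'll switch to charcoal-stripped for 48 hours to lower baseline activation.

My fallback is ATAC-seq to confirm opening, with H3 ChIP-qPCR for histone loss. If accessibility rises while H3 holds steady, the nucleosomes are probably being remodelled without much eviction.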